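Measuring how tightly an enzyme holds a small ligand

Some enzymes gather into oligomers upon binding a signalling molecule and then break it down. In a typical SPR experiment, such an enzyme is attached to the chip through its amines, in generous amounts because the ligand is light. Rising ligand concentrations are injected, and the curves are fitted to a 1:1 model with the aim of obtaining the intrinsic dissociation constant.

Generous loading allows adjacent molecules to form working enzyme. Ligand then escapes by cleavage as well as by dissociation, so the fitted constant can be far too high, even though stacking might be expected to lower it.

Halve the coupling concentration repeatedly to make about six surfaces, and plot KD against immobilised response for both the natural ligand and a non-cleavable analogue. The intrinsic value is the natural ligand's low-density plateau, which should meet the analogue's flat line. Errors of tens of fold are possible, but their generality is untested, so each protein needs its own series.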